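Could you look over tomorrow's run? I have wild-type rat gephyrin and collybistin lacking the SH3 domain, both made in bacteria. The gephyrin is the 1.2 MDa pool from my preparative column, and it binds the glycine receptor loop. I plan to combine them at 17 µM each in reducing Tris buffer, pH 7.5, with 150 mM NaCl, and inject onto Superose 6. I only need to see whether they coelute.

Mixing them in plain buffer is the usual first move, and here it is right. That approach fails when the gephyrin consists of isolated trimers, which need brain lipids to form a complex that survives the column. Your 1.2 MDa pool already consists of higher oligomers, which assemble without lipid.

Go ahead as planned. Leave the mixture on ice for 30 minutes, spin it and inject, then run each protein separately for comparison. Look for a larger void peak in the mixture, and confirm on a gel that collybistin has moved there with gephyrin.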